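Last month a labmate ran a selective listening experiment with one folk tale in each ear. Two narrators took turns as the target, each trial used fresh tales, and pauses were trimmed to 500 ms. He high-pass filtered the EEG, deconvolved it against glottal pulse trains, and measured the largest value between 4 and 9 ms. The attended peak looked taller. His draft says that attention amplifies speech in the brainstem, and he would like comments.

The draft's claim is not yet supported, for two reasons.

First, the trimmed pauses still evoke large cortical offset and onset responses that change with attention. Deconvolution spreads these through zero lag, where they can lift one peak relative to the other. High-pass filtering may leave this shift, and glottal pulse regressors appear more vulnerable than auditory nerve models. Evidence is limited, so he should plot long negative lags himself. Slow separation well before zero indicates contamination.

He should find silences over 490 ms in each narrator's track and zero the EEG during all of them, even when the other narrator is talking. He should then deconvolve both responses from that one masked recording, with timing preserved, preferably using auditory nerve regressors. He should note the fraction zeroed and compare peaks only after the baselines agree.

Second, different tales can evoke substantially different responses even from one narrator, and masking cannot repair that. He needs recordings in which each passage is attended once and ignored once, in counterbalanced order.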